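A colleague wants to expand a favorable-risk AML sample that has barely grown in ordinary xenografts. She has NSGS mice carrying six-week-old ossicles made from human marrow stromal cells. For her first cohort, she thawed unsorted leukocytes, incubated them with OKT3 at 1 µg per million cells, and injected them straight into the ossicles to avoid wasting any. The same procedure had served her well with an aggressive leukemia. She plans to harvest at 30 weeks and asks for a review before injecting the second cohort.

The second cohort should be injected intravenously. Brief OKT3 treatment can fail after local injection, letting the patient's T cells cause graft-versus-host disease before a slow leukemia establishes. Coated T cells may be cleared better from blood than from a niche, although this is untested. Her earlier success offers little reassurance, because vigorous AML appears to suppress or outcompete surviving T cells.

She should keep her OKT3 dose, incubate for 15–30 minutes, and give 0.4–1.0 million unwashed cells per mouse by tail vein. Circulating AML colonizes ossicles about as well, even without irradiation.

Both cohorts need regular weighing, clinical checks and monthly blood staining. At least 1% human CD45-positive cells bearing CD33, CD34 or CD14 counts as engraftment. At least 1% bearing CD3 means T-cell expansion and calls for closer welfare checks. At harvest, she should analyze each ossicle separately from mouse marrow, since blood can miss weak grafts.

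This advice rests on few samples, and other laboratories' results are mixed, so she should check it by comparing CD3 levels between her cohorts.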